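A plant mutant that develops dead leaf tissue several days after infection can look resistant in one assay and susceptible in another. In Arabidopsis *edr2-6* infected with the powdery mildew *Golovinomyces cichoracearum*, visible lesions appear around day four after heavy inoculation but only around day seven after sparse inoculation. A week after heavy inoculation, the mutant carries about one fifth as many conidiophores (spore-bearing stalks) per leaf area as wild type. After sparse inoculation, however, fungal growth appears similar on both through day five. The usual assay, which scores isolated colonies on day five, can therefore make a resistant mutant look susceptible.

The fungus needs living tissue, so a likely reason is that this assay ends before lesions form. Alternatively, slow-acting defenses may reduce sporulation by day seven at either dose. Raising the dose and scoring later together covers both possibilities.

1. Inoculate mutant and wild type together at high density. Three-week-old plants and about 100 conidia (spores) per mm² work for *edr2-6*. Verify the density on agar-coated coverslips placed among the plants.

2. Wait until day seven, then harvest leaves and stain them with trypan blue.

3. Count mature conidiophores per mm² of leaf, because overlapping colonies cannot be scored individually. Five random fields of 0.16 mm² on each of ten or more leaves is a workable sample. Keep necrotic and empty fields, since discarding them biases the count.

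4. For a different mutant, run your usual assay (about 1 conidium/mm², scored per colony on day five) beside the heavy, late assay, using one batch of plants and spores. A clearly lower mutant-to-wild-type conidiophore ratio in the heavy, late assay means that it detects resistance that the usual assay misses.

The advantage of this procedure isn't established for other mutants, genetic backgrounds or powdery mildews, so treat the dose and day as starting points there. On *edr2-6* cotyledons (seed leaves), resistance to one downy mildew strain is detectable at a higher dose and not at a lower one. Symptoms caused by the bacterium *Pseudomonas syringae*, however, resemble those of wild type at low and high doses alike. Sparse, early assays remain appropriate for measuring penetration and early colony growth. When a mutant develops lesions late in a powdery mildew infection, inoculate heavily and count conidiophores per leaf area on day seven before calling it susceptible.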